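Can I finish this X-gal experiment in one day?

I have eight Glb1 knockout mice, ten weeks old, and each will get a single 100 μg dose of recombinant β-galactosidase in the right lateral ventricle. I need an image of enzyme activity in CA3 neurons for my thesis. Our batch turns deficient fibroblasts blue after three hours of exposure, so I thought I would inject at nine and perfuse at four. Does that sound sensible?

Borrowing the schedule from cell culture is common, but it ignores the time enzyme needs to reach and build up in neurons within a brain. That afternoon, or even the next day, expect mostly blue vessels. Hippocampal neurons become positive at around 48 hours.

Perfuse most of your mice two full days after injection and the remainder on day three or four, since the timing is not firmly mapped. Assess CA3 separately from vessels, against an untreated knockout. A blank cell layer at seven hours would not mean that your delivery had failed.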